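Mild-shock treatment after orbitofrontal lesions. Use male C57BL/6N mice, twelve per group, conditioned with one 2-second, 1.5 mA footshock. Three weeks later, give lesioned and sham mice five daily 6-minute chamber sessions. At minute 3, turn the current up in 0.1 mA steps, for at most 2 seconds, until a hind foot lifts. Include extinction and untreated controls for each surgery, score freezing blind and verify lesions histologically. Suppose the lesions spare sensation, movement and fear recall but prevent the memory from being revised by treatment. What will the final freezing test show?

I start with what the treatment should do in an intact mouse. The chamber retrieves the memory of a 1.5 mA shock, and the animal then receives something barely strong enough to lift a foot, probably around 0.1 to 0.3 mA. If that mismatch revises the memory, freezing should fall over the five sessions.

My first concern is the hand adjustment, since lesioned mice could end up receiving more current and stay fearful for that reason. That would require a consistent shift in the foot-lift threshold, large enough to turn a mild shock into an effective reinforcer. With sensation, movement and recall spared, I have little reason to expect one. Freezing might delay the lift by a step in later sessions, but that would follow a difference in fear that already existed, and the current would still be far below the original. I would record the currents, but I don't expect them to explain the outcome.

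I also wonder about the 30 minutes of chamber exposure that come with treatment. Extinction is largely new learning, so it could lower freezing even if the original memory cannot be revised. However, short sessions should only partly extinguish a strong, three-week-old memory, and each one here still contains a shock. The lesioned extinction group shows how much exposure alone can achieve, so a modest decline would be interpretable. Conversely, near-threshold shocks are unlikely to add much fear to that left by 1.5 mA.

I therefore expect treated lesioned mice to keep freezing at a high level, near their untreated controls and clearly above treated shams, with any decline no greater than exposure alone gives. Treated shams should freeze well below untreated shams, while the two untreated groups should be similarly high because recall is intact. Extinction shams should show some reduction, though the supposition doesn't determine whether lesions impair that too. The key result is a surgery-by-treatment interaction, with the benefit of mild shock largely lost after the lesion.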